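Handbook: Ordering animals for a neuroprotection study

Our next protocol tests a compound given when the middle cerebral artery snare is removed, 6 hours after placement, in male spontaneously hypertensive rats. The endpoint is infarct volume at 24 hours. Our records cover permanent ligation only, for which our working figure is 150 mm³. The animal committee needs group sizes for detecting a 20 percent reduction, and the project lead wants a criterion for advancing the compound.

1. Budget for untreated infarcts of about 1.5 × 150 = 225 mm³. Reopening this late can add injury beyond permanent ligation, even though reopening at 2 to 4 hours merely equals it.

2. Base advancement on vehicle controls also released at 6 hours. A successful compound would leave about 180 mm³, which looks harmful beside our usual figure.

3. Calculate n = 16 × (SD / difference)² + 1 for 80 percent power at two-sided 5 percent. A provisional SD of 45 mm³ and a difference of 45 mm³ require 17 rats per group, plus cover for exclusions.

4. Order a permanent group too, because it reveals whether the compound only offsets damage from reflow.

5. Confirm reflow by eye, match anesthesia and feeding, and check glucose before release, since fasted rats may eat between operations. Record indirect infarct volume and swelling separately, as edema can inflate this early endpoint.

6. Pilot the untreated groups before finalizing the order. The multiplier has thin support and findings elsewhere are mixed, so substitute our own mean and SD.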